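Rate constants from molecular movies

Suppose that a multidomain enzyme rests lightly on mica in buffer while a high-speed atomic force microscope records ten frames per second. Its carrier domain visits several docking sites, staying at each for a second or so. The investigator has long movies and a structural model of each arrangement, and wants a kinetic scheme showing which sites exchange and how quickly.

A rate is estimated as the number of i-to-j transitions divided by the total time in state i. One wrong label can split a dwell and invent two transitions, so labeling deserves the most care. Matching frames to static templates is unreliable here. The enzyme wobbles between scan lines, and its frayed perimeter can dominate the score even when the tip is known and tilt is constrained.

Build that wobble into training data. Group molecular dynamics snapshots into states and render a million or more images, each both cleanly and line by line with independent Gaussian pose offsets. Begin with standard deviations of 0.9 nm sideways, 2.5° in tilt and 5° in rotation. Raise these generously to cover the observed fraying, since underestimating it can cost about half the assignments. Train a vision transformer to recover the state and clean image. Label the movies, and only then fit orientations.

Merge states confused on held-out trajectories before counting transitions. Support comes mostly from simulation, and switching within a frame is not modeled, so compare the rates with independent kinetics.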